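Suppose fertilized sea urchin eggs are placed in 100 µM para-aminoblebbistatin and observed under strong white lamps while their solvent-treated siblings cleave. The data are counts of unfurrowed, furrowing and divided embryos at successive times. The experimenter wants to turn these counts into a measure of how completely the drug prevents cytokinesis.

Counting every division as drug failure would understate inhibition. Arrested embryos already have contractile proteins at the equator, and 5–7 minutes of intense light can set them constricting, apparently by inactivating this nominally photostable drug.

If a fraction d divides in darkness and light lets a fraction r of the remainder divide, the observed fraction is d + (1 − d)r. Only d measures failure of the block. Therefore, keep cultures covered, fix in dim light, and then count. Since r is not established, estimate it from illuminated siblings at the same temperature.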